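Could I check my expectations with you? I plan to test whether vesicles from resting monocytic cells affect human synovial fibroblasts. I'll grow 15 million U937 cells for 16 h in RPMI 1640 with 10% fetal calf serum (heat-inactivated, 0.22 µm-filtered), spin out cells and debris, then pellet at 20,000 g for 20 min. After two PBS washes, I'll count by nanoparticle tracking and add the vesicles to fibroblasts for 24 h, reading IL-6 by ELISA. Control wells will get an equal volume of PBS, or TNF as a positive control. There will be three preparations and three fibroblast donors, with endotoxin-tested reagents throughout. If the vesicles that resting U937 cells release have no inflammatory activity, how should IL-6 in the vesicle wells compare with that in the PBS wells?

A 20-minute spin at 20,000 g mainly collects large vesicles, and two washes remove nearly all the soluble material. Your calf serum brings its own vesicles, so could those raise IL-6? They would have to pellet in quantity and be stimulatory. But filtration has removed most of the large ones, and the small ones sediment poorly in that spin. Some may add to your particle count, though fibroblasts grown in ordinary serum-containing medium are already bathed in the same material, so that remnant is unlikely to provoke them.

I'd therefore expect IL-6 in the vesicle wells to match the PBS wells within replicate variation for each donor, with TNF giving a clear rise.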